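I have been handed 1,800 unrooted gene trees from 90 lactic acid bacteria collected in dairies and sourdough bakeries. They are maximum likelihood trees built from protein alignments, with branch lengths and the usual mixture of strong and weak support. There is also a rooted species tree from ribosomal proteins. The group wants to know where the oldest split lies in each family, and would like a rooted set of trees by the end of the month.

My first thought is to take whichever root gives the cheapest duplication-transfer-loss (DTL) reconciliation. These bacteria swap genes, so I am even tempted to make transfers cheap. That is the wrong direction. Roots improve with a higher transfer cost even when transfer is frequent, perhaps because cheap transfers let wrong roots fit, though that explanation is untested.

The larger decision is which families should be rooted by reconciliation at all. Tree error misleads it, and heavy transfer drives its roots toward the tips even after tuning. Rooting from branch lengths barely suffers from either problem. My plan is therefore as follows.

1. I will root everything by minimal ancestor deviation (MAD). It picks the position minimizing the root mean square of 2d(a,i)/d(i,j) − 1 over leaf pairs i and j, where a is their common ancestor under that root and d is path length.
2. I will reconcile these trees with the species tree and divide each transfer count by the number of leaves.
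3. Up to about 0.05 transfers per leaf, I will reroot by DTL with loss/duplication/transfer costs of 1/2/5, replacing the default 1/2/3. Nearly error-free trees can go up to 0.1, but few of mine will qualify. Everything else keeps its MAD root. These cutoffs are rough, since counts depend on costs and tree error.
4. For widespread families, I will divide the leaf count of the smaller root clade by that of the larger. This should resemble the species tree's ratio, provided transfers rarely cross its deepest split. It is only indirect evidence, but much lower values would worry me.

A slightly worse reconciliation score will not make me drop a MAD root. I will flag families with very uneven rates, where MAD weakens. I should also tell the group that these costs are meant for root placement and may not improve event counts or inferred origins.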